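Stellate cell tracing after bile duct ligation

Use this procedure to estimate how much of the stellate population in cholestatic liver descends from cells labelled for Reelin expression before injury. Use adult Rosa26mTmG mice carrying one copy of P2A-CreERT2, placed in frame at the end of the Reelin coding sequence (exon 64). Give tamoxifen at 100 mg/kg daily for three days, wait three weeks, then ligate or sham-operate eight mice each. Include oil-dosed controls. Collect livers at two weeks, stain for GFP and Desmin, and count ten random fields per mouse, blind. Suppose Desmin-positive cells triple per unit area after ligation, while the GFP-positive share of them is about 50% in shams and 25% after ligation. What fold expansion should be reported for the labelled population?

The driver sits within the Reelin locus, so it is worth asking whether the modification alters the cells being traced. An in-frame P2A fusion at the end of the coding sequence preserves Reelin production, although it leaves a short peptide on the C-terminus, and the second allele is untouched. To distort the estimate, this modest change or the reporter would have to substantially alter stellate proliferation or survival. Nothing here suggests that. Sham and ligated mice share the genotype, as do labelled and unlabelled cells within each liver, and both cell populations express a membrane fluorescent protein. The engineering is therefore no reason to discount the comparison.

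Calculate the expansion by multiplying the change in total Desmin-positive density by the change in labelled share. For every 100 Desmin-positive cells in a sham liver, 50 are GFP-positive. The same area after ligation contains 300, of which 75 are GFP-positive. The labelled population has therefore expanded by 75/50, or 1.5-fold. Unlabelled cells rise from 50 to 225, or 4.5-fold, which explains why the labelled share halves even as labelled cells become more numerous.

For the actual data, pool the ten fields to obtain one GFP-positive, Desmin-positive density per mouse. Take the ratio of the group means and give its confidence interval, using the eight mice per group as the replicates. Report the oil-dosed counts alongside as the measure of tamoxifen-independent labelling. The three-week wait allows tamoxifen to clear before injury, so GFP identifies previously labelled cells and their descendants.

Report an approximately 1.5-fold expansion of the labelled population per unit area, against a threefold expansion of all Desmin-positive cells. The prelabelled lineage makes up about a quarter of the Desmin-positive population two weeks after ligation.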